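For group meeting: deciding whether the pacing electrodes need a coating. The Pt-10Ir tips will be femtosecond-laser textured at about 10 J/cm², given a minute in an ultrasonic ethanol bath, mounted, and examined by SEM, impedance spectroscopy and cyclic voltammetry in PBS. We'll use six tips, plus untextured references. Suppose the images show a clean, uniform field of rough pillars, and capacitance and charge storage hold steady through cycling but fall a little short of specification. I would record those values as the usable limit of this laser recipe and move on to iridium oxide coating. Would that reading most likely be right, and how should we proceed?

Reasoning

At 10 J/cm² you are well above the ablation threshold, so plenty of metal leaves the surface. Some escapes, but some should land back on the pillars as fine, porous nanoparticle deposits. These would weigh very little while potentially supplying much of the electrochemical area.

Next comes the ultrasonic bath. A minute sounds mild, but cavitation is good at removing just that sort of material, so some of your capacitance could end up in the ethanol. Those loose deposits have to go anyway, since a pacing tip must not shed. But would cavitation stop at them? It can erode solid metal, and rough pillars have thin protrusions, so useful texture could break off too. What remained would still look rough and cycle steadily, and you take no image before the bath.

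Your values therefore probably understate the recipe. The specifics are experimental findings, from limited evidence. Near 10 J/cm², one minute of sonication can remove pieces as large as 5 to 10 µm, lowering capacitance and charge storage. A CO₂ snow jet stabilizes the surface about as well, removes smaller pieces and generally preserves more capacity. Simply skipping cleaning would inflate your numbers with unstable particles.

Keep the laser setting, and compare three sonicated tips with three cleaned by CO₂ snow. Image identical spots before and after cleaning, and count only capacity that survives cycling. Whether the gain closes your gap is unknown, so move to iridium oxide if the snow-cleaned tips still fall short.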